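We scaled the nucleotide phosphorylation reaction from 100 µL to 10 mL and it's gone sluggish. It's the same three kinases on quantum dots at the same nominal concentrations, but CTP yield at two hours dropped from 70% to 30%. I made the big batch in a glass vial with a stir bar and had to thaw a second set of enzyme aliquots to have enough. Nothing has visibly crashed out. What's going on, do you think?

My first suspect is the stirring, which can sweep intermediates away from the clusters and unfold enzymes at the air interface and under the bar without any visible precipitate. Adsorption to glass could add to the loss. A close second is the new aliquots, since one weak kinase would slow the whole cascade.

Next comes assembly. Did a kinase go in late while you thawed more? His-tagged multimeric enzymes cross-link dots quickly, so addition order probably sets their neighbors. Keep your original assembly concentrations and time, and try adding the kinases to the dots in pathway order, ten minutes apart, mixing gently for even loading. This doesn't always beat premixing, so compare both at 100 µL. Also, 10 mL warms slowly in an air incubator, so prewarm the buffer in a water bath. If you made fresh nucleotide stocks, check the reaction pH.

You can separate these in one afternoon. Run 100 µL reactions with each enzyme set, if any of the first remains. From one larger mix using the second set, run 100 µL in your usual tube and 1 mL each in stirred and unstirred glass, all prewarmed. Poor yield only with stirring implicates the bar, in both vials the glass, and in all three portions the assembly. If the separately assembled second set also fails, replace one kinase at a time.

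For the next batch, I'd use unstirred polypropylene, or parallel 100 µL reactions if you need material urgently. Keep the sluggish batch and sample it again, as it may finish with more time or fresh enzyme.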